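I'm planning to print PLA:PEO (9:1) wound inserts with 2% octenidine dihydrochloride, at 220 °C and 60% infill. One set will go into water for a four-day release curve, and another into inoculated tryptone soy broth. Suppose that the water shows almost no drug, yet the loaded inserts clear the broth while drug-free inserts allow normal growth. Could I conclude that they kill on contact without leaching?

A reviewer's first thought would be that the plastic itself inhibits bacteria, but growth with your drug-free inserts would answer that. The weaker link is that you measure escape in one liquid and effect in another, with an agent that has been through severe processing. If the processing leaves it hard to dissolve, how much comes out can depend heavily on what else each liquid contains. Absence from one then says little about the other.

Although octenidine dihydrochloride dissolves in water as purchased, about 220 °C can make it poorly soluble while leaving it antimicrobial. Loss of HCl has been suggested but not demonstrated. On the limited evidence available, such prints release under 1% into water but around a tenth of their load into broth. Dissolved drug could therefore be doing the killing, and you would be calling a leaching material non-leaching.

To find out whether drug can leave, use a medium with spare capacity for the heated form. Begin with 2 wt% Tween 20. Treat some powder as your filament will be treated, including five minutes at 220 °C, and measure its solubility in that medium at 37 °C. Give each insert 20 mL, or more if needed to dissolve three times its load. Run water and sterile broth beside it, each with its own standards and drug-free blanks, since Tween and broth can absorb at 280 nm. Use the broth curve to estimate what your bacteria encounter, and the Tween curve, which probably overstates wound delivery, to report how much can leach.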